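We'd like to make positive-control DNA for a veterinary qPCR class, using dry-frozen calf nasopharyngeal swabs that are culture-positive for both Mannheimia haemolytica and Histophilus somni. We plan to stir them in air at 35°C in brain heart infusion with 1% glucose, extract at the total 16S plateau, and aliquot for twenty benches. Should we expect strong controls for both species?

You're treating the end of the most visible change as the end of every change. A slower process can carry on beneath a steady overall reading, and if you interrupt it, it seems hardly to work at all.

Some enzyme inhibitors fool people in this way. Activity bottoms out quickly, but permanent inactivation takes hours more, probably because the chemical bond is slow to form, so an early test says that it never happens.

Your steady reading is total 16S, which settles at about 10 hours. M. haemolytica is ready by about 8, so expect that control to be strong. Expect H. somni to be weaker than it need be, perhaps by threefold, which might tempt you to abandon this broth for CO₂ and supplements.

Whatever it requires in pure culture, H. somni can be enriched from swabs this way, but it peaks late, near 14 hours. As that figure is only lightly supported, start a few positives and negatives in 14 mL each. Save 1 mL pellets at the outset and every two hours from 8 to 16 or beyond. Plot each species separately, check that positives exceed negatives, and make the class stock at the hour when both targets are jointly highest.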